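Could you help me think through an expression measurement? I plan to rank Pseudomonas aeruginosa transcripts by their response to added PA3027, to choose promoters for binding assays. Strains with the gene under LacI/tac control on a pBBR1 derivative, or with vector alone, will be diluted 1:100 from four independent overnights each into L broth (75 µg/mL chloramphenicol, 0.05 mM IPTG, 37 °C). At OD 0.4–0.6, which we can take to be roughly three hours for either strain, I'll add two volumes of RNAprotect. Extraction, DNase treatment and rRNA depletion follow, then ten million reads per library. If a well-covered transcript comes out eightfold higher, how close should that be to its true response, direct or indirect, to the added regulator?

An eightfold increase in a well-covered transcript should be close to its true response. With hundreds of reads or more per library, counting noise is small, and variation between cultures sets the precision. If replicates differ by roughly 20%, four per strain give a standard error near 0.2 on a log2 change of 3, or a rough 95% interval of six- to elevenfold.

What could undo that is a difference in growth state, since many Pseudomonas transcripts, especially those under quorum control, change steeply with density. For that to produce an eightfold artefact, the strains would have to be harvested at substantially different stages. Yours reach the same OD window in about the same time from the same dilution, and any scatter within that window will appear in the replicate variation. They also share the vector backbone, chloramphenicol and IPTG, so those effects largely cancel. RNAprotect stabilizes both sets at harvest, and transcript-specific biases in extraction and library preparation mostly divide out when you compare a gene with itself.

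Process the eight samples together, use a standard analysis such as DESeq2, and rank by shrunken log2 fold change. Shrinkage will pull down noisy, low-count genes while barely moving one like this. You can take the result as a real response of about eightfold to added PA3027 under these conditions, and its promoter as a good candidate for your binding assays.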